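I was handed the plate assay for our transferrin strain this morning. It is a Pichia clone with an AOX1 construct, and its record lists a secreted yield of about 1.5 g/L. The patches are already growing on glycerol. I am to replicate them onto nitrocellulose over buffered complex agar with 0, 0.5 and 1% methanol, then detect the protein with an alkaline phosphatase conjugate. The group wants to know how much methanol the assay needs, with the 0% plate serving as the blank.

The color on these membranes comes from hours of captured protein, amplified by an enzyme until the spot can get no darker. Cells leaving glycerol probably derepress AOX1 a little, and a little of this strain's output may be enough to reach that ceiling. I should therefore expect the 0% plate to look as dark as the 1% plate, and I cannot use it as my blank. Adding lower doses would not help if zero is already saturated.

My negative control will be an empty-vector strain on every membrane. The transferrin clone already serves as a strong secretor, and I will add a weak secretor so that something can show a dose response. I will use 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol, with the 0% plates in another incubator to exclude vapor.

Before adding antibodies, I must wash off the cells, since their phosphatases also convert NBT/BCIP. All transferrin membranes will get the same development time, and I need to watch them because color can appear within 30 seconds. If the weak strain makes another antigen, it gets its own timing. Should the empty vector stain too, I will look for endogenous phosphatase or nonspecific antibody binding.

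The weak strain ought to emerge around 0.05–0.2%, but the dose for transferrin has to come from the transferrin strain's own response. If its patches are uniformly dark, I will grow cultures at the different doses, match their densities and run serial dilutions of the supernatants on a Western blot. Until then I cannot call their expression equal. I could also pilot a shorter incubation or a repressing glucose plate for contrast.

The evidence for full staining without methanol is thin, the explanation is untested, and vapor could contribute. My isolated plate will show whether it happens here, though it will say nothing about liquid yields.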